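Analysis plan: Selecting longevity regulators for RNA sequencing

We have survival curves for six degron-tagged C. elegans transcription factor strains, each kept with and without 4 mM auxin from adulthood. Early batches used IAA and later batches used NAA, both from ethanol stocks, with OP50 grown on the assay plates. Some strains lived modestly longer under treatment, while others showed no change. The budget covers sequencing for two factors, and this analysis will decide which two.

Ranking these curves directly could spend the budget on dietary restriction while discarding real regulators. The NAA batches offer no safeguard, since at 4 mM both ethanol-dissolved auxins give weaker lawns than water-dissolved potassium NAA (K-NAA). That evidence is only qualitative, so we will inspect equally seeded plates.

We will treat each combination of auxin form and solvent separately. Before selecting or rejecting any factor, we will pilot survival on both K-NAA and IAA, alongside matched solvent controls and untagged animals. Their phenotypes can disagree, with neither consistently superior, so a null on one will not eliminate a candidate.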